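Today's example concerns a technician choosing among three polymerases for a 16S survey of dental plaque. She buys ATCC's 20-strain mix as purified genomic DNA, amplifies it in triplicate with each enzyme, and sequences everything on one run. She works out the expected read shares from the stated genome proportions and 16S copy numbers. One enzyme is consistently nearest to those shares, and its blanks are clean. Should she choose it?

Yes, she should. You would hesitate if she were extracting intact cells, because a cell preparation can stray from its label for reasons of its own. ATCC's whole-cell version can give around fivefold too much Bacillus, which is why extraction kits need comparing on two independent mocks. But her tube held purified DNA. Nothing had to be lysed, and every enzyme received the same template. She can calculate genus-level Bray-Curtis dissimilarity from the expected profile, average the replicates, and take the enzyme with the lowest value.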